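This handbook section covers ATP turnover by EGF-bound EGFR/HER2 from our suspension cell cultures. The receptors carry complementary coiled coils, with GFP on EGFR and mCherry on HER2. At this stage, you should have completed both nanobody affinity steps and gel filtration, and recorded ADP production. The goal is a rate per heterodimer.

Most people divide by total dimer concentration, but EGFR homodimers can survive these columns in substantial amounts.

1. Measure the EGFR:HER2 molar ratio R by calibrated fluorescence, because mixtures also show both bands. With only these dimers present, the heterodimer fraction is f = 2/(R + 1).
2. Assay homodimers identically, because they also consume ATP. Assuming independence, k_hetero = [k_obs − (1 − f) × k_homo]/f.
3. Cross-check by replacing EGFR's dimerization arm with a flexible linker, which disrupts homodimers but spares HER2 pairing. Remeasure R, since this variant is unvalidated for purification.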